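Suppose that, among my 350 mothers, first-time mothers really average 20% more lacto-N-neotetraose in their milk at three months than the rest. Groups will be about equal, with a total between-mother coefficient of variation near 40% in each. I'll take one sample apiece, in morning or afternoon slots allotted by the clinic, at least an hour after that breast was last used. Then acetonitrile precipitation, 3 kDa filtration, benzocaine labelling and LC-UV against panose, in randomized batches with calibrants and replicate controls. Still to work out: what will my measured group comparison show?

It should show first-time mothers about 20% higher, and almost certainly significantly so. With 175 per group and a 40% coefficient of variation, the standard error of the difference is roughly 4–5 percentage points, giving a 95% interval of roughly 10–30% around a typical result. Could time of day or time since feeding distort this? Timing would have to both shift lacto-N-neotetraose substantially and differ systematically by parity. The clinic allots the slots and everyone waits at least an hour, so it should only add a little scatter, already counted in the 40%. Preparation losses affect both groups alike, and randomized batches keep analytical drift from favouring either.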